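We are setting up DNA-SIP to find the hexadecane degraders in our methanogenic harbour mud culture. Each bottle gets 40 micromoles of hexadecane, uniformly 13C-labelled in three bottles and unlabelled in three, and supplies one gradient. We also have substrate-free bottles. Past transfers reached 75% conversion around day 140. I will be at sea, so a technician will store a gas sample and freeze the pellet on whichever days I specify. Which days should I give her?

Methanogenic cultures can consume uniformly labelled hexadecane a month or two later than ordinary hexadecane, far later than a kinetic isotope effect of a few percent would suggest. Your 140 days therefore predicts only the controls, and freezing everything then risks leaving you with too little heavy DNA.

Have her take single labelled bottles on days 147, 196 and 238, or 1.05, 1.4 and 1.7 times your usual duration. That range covers anything from no lag to a long one. The controls can sit closer together, on days 126, 140 and 161. Keep the incubator available for about 280 days.

When you return, analyse the gas before extracting anything. Your dose can yield 40 × 12.25 = 490 micromoles of methane, so the target is about 370 above the substrate-free value. Compare each labelled gradient with the control nearest in conversion, whatever its date, and seek taxa enriched in the heavy fractions. Allow for cross-feeding in exhausted bottles.

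The lag is unexplained and not widely documented. Your gas samples will show whether this culture has it.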